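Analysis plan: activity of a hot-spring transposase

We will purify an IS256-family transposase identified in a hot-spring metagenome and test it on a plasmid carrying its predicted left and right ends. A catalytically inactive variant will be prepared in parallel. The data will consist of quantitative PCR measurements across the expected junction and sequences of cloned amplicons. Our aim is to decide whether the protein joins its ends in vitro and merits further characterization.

A negative result on supercoiled donor alone will not count as inactivity. The related ISCth4 enzyme joins ends detectably on linear donor but not on the same plasmid when supercoiled. Whether our protein shares this behavior is unsettled, so we will check.

We will react equal amounts of supercoiled, topoisomerase-relaxed and linear donor, purified alike and verified on a gel. The single cut will avoid the ends, flanks and amplicon. After stopping the reactions, we will linearize the circles so that all templates enter PCR in the same form. Each will be compared with its inactive-enzyme control, using outward-facing primers. Signal will count only when sequencing shows joined ends with a spacer matching a donor flank.

If supercoiled donor yields enough, we will retain it. If only relaxed and linear donors do, we will use either, taking this to implicate supercoiling without identifying a mechanism. If only linear donor does, which would point to opening the circle, we will cut routinely. If none does, we will test the PCR and integration activity with synthetic junctions before judging the protein.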